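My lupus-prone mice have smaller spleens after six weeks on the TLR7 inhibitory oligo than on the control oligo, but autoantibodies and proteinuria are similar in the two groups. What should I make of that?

The inhibitor may be reducing immune expansion, but you have no evidence yet of kidney protection. Spleen size can respond while long-lived plasma cells sustain autoantibodies and established renal damage persists, particularly if treatment started late.

The main alternative is that your control oligo enlarged the spleens, as phosphorothioate oligos can. Comparison with age-matched saline-treated mice would settle that. Incomplete TLR7 inhibition is also possible, so test the R848 response just before the next dose is due.

I'd check splenic plasmablasts and age-associated B cells, kidney histology, urine albumin-to-creatinine ratios, and anti-RNA or anti-Sm/RNP titres, which reflect TLR7 better than anti-dsDNA does. If inhibition is good but these are unchanged, start earlier and treat for longer next time.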